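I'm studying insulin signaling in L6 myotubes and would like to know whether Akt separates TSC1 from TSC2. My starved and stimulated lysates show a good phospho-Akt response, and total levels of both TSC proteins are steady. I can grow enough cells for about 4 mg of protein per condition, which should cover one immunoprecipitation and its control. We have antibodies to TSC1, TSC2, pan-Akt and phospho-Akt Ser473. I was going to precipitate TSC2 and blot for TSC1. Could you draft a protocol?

Spend your lysate on the pan-Akt antibody, and measure how much TSC1 comes down per unit of TSC2. The choice of bait matters more than anything else here.

Probably fewer than one in a hundred TSC complexes are on Akt. If half of those lost TSC1, your TSC2 precipitate would show a decline of 0.5% at most, which no blot can resolve. Precipitating Akt isolates the complexes in which that same change would be twofold. The phospho-Akt antibody is unsuitable because it would recover little from starved cells.

1. Prepare starved and stimulated cells. A starting point is 24 hours without serum followed by 15 minutes of 1 μM insulin, provided your myotubes tolerate it.
2. Lyse cold in 1% Triton X-100 and 1% deoxycholate with phosphatase and protease inhibitors. Test any other detergent before relying on it.
3. Use a pilot to confirm that TSC2 is recovered. The percentage of input TSC2 recovered, divided by the percentage of Akt recovered, estimates the bound fraction, although wash losses push it low.
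4. Save inputs, then divide each lysate equally between pan-Akt and control IgG.
5. Blot for Akt, TSC2 and TSC1, exposing the faint eluates separately. Require bands clearly above IgG and steady inputs.
6. Compare TSC1/TSC2 and TSC2/Akt across independent preparations. If insulin lowers only the first, the composition has changed. If both TSC bands fade together, Akt is binding less complex.

When you have more cells, add an Akt inhibitor to test causation, a TSC2 knockout to verify that TSC1 arrives indirectly, and a TSC2 precipitation for comparison. Do any activity assay on the Akt precipitate too.

The evidence for this remodeling is largely semiquantitative and from one laboratory, so your own repeats matter. A reduced ratio might also reflect Akt preferring free TSC2, and it will not tell you how much this pool contributes to mTORC1 activation.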